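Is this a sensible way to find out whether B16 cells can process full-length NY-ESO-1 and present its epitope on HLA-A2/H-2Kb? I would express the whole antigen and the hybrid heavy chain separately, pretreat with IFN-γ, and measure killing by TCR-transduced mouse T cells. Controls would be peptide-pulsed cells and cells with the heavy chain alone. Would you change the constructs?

Your constructs suit the question. Design trouble arises when NY-ESO-1 is tethered to this hybrid on B16: trimers with mouse β2m and Y84A or a disulfide trap draw no response, whereas one combining the human leader, human β2m, native Y84 and H74L works.

You are studying processing, however, and every trimer bypasses that step. Expect that your cells may respond only as targets for added peptide. Killing that requires pulsing shows that the T cells and hybrid function, and points to inadequate presentation from the whole protein. Run the experiment as written.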